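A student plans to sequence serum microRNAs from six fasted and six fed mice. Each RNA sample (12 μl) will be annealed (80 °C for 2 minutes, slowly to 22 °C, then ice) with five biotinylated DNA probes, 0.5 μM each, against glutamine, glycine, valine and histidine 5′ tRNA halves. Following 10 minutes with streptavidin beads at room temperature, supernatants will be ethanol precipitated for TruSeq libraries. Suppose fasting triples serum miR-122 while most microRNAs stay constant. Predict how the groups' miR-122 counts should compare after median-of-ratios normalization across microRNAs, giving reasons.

In mouse serum, 5′ tRNA halves can take up most of a small RNA library. The probes pair with these fragments and the beads remove them, leaving more reads for microRNAs. Could the probes also remove miR-122? That would need substantial complementarity, which probes against unrelated tRNA sequences are unlikely to have. Even if some were lost on the beads or during precipitation, both groups receive the same treatment, so a similar fractional loss would cancel in the comparison. The same holds for miR-122's ligation efficiency.

Median-of-ratios normalization scales each library by the behaviour of its typical microRNA. Because most microRNAs stay constant, this corrects for both sequencing depth and any difference in the share of reads taken by leftover tRNA halves. One rising microRNA barely moves the median, so its increase is preserved.

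Normalized miR-122 counts should therefore be about three times higher in fasted than in fed mice, a log2 fold change near 1.6, with some scatter between animals.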